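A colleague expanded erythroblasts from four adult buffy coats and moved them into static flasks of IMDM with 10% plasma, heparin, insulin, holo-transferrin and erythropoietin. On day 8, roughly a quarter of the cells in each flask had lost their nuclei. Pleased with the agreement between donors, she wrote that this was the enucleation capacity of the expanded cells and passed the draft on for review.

Agreement between donors cannot establish capacity, because every flask shared a base that can restrict differentiation. IMDM differs from blood in nutrients and salts, and 10% plasma does not compensate. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while producing more cells. It needs only 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum or a cholesterol source. As the evidence is narrow, she should split at least three donors between both bases, matching supplements, density and feeding. Until then, her figure describes only IMDM on day 8.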